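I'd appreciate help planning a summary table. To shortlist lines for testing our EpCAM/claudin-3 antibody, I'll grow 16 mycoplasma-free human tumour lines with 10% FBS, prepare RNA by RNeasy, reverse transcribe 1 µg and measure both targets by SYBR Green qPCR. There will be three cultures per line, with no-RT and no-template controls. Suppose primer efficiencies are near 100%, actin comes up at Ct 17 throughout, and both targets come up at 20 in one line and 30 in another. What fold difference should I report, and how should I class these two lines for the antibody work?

We start by subtracting actin, which puts the targets 3 cycles behind it in one line and 13 in the other. At near 100% efficiency, that ten-cycle gap is 1,024-fold.

What else could give signal? RNeasy can carry over genomic DNA, which matters for intronless CLDN3, and SYBR Green also reports primer dimers. Either could contribute at Ct 30, but our no-RT and no-template controls cover them. If those are blank or at least five cycles later, background is roughly 3% or less. Removing it would only widen the gap.

We should also ask whether message predicts surface protein. Translation and trafficking could reorder lines a few fold apart, but are very unlikely to cancel a thousandfold difference, with one line approaching actin and the other barely expressing either gene.

So we report roughly 1,000-fold higher actin-normalised mRNA for each target. We class the Ct 20 line as high for both and shortlist it for antibody testing, and class the Ct 30 line as low for both, making it our low-expression comparator. We label the columns as mRNA, and let the antibody binding work establish the actual surface levels.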